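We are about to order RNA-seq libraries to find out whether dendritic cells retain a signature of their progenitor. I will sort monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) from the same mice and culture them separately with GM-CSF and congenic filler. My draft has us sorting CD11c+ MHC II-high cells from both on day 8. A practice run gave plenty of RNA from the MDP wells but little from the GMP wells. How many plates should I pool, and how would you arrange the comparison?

Change the calendar before adding plates. MDP-derived dendritic cells peak by about day 7, while GMP-derived ones peak after the second week. Pooling on day 8 would collect a few early cells and miss most of the GMP output. Here is the plan I suggest.

1. Set up both lineages for 21 days, with 500–1,000 progenitors and 50,000 congenic filler cells per well in 24- or 48-well plates. Renew half the GM-CSF medium every three to four days.
2. Run a pilot with replicate wells on days 7, 14, 17 and 21. Days 16–21 are a sensible estimate for the GMP harvest, but the evidence comes from a single laboratory and needs checking in your medium.
3. Compute dendritic cells per well as live cells × donor fraction × CD11c+ MHC II-high fraction among donor cells. Divide the number each library needs by this yield, allowing for sorting losses, to decide how many wells to pool.
4. Collect MDP samples around day 7 and GMP samples at their third-week peak. Also collect MDP samples on that same late day, seeding extra wells because they will be past their peak.
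5. Harvest by gentle pipetting so that adherent macrophages stay behind. Sort live, donor-marked CD11c+ MHC II-high cells, excluding macrophage-like cells and MHC II-intermediate precursors.
6. Check CD32b, having confirmed that your CD16/32 block allows its detection. Expect early MDP-derived cells to be mostly negative and late GMP-derived cells mostly positive. MDP-derived cells also express it by day 21, so assign origin by the congenic marker and the population seeded.

Test for a progenitor signature using the two late, age-matched groups, and be prepared for them to look very similar. Comparing each lineage at its own peak would mix origin with culture age. The early and late MDP samples will show which genes change with time in culture.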